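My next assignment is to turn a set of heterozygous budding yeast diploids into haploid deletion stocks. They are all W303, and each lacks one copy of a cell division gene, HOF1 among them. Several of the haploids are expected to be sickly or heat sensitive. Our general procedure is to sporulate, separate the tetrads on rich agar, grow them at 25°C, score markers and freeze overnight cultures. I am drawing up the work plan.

The procedure protects weak mutants only by lowering the temperature, yet a temperature can be permissive on one medium and lethal on another. For W303 hof1Δ at 25°C, I should expect to lose essentially all the spores on rich agar and recover most on synthetic glucose agar.

That diploid will therefore be dissected directly onto nonselective synthetic complete plates, with every supplement W303 requires. I'll budget up to a week at 25°C and expect the mutants to lag behind their sisters. I also have to rewrite the later steps, since a routine YPD patch, mating plate or overnight culture would harm the cells I had just rescued. Several ordinary small segregants will go into the freezer early.

I can't assume the other deletions behave alike, because the evidence covers a single gene and background and nobody knows the cause. For unfamiliar ones, I'll share one sporulation between rich and synthetic plates, both at 25°C and somewhat cooler. Whichever condition brings the mutant to wild-type colony ratio closest to one becomes that strain's routine. Anything already recovering well on YPD can stay there.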